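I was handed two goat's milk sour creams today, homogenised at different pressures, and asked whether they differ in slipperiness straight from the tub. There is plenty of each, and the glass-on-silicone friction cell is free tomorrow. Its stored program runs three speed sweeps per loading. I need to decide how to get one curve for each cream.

Most people would keep whichever sweeps overlap best, usually the last two. But mine could overlap because rubbing has already broken the emulsion and greased the contact. That would lower friction, perhaps unequally in the two creams. So I'll load fresh cream for every replicate, skip the run-in and report the mean first sweep. I'll average the second and third sweeps separately to see how each cream survives shear. The explanation rests mostly on model spreads, so I'll look for merged droplets by microscopy before and after sliding.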